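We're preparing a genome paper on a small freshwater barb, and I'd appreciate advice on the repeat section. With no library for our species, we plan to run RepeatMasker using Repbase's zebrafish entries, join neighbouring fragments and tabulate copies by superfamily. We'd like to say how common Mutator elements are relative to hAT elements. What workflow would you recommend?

Validate the families before making that comparison. In zebrafish, the Repbase Mutator entries described as autonomous do not match Mutator transposases, and your barb hits would inherit those very labels. Joining fragments won't repair them.

Take every Mutator consensus that attracts hits, plus any unverified hAT families dominating your count, since it isn't established whether hAT labels are affected. Search six-frame translations against trusted, diverse transposases covering Mutator, hAT, P and other superfamilies. Include intact and degraded known Mutators as controls, and withhold all queries from the references. If the controls fail, don't interpret non-matches as wrong labels.

Accept a family when its catalytic DDE domain best matches its stated superfamily. For possible nonautonomous Mutators, first try to establish a clear link to a validated family through shared termini and matching target site duplication length, typically 8–11 bp. Reassign clear matches to other superfamilies, and tabulate unsupported hits separately as unconfirmed.

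If Mutator families pass, compare their counts with hAT. Otherwise, write "none confirmed" and leave the ratio out of the paper.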